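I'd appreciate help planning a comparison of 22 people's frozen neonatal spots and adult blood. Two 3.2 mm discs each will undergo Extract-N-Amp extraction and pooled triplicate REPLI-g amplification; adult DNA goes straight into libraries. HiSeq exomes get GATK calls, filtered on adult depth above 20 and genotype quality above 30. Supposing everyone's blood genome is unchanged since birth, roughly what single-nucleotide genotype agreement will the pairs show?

Let's follow a stretch of DNA from the heel prick. Its white cell dries on the card within hours, nucleases largely stall, and it waits in the freezer, collecting occasional nicks and damaged bases but keeping its sequence. Minutes of hot extraction break it further and release it. It then spends hours being copied by phi29 polymerase before shearing, capture and sequencing. We mostly read its descendants, so we need to know whether they still represent both alleles faithfully.

Could our molecule's allele get left behind? Two discs hold roughly 6 µL of blood, or tens of thousands of nucleated cells. Even allowing for poor recovery and using only part of the extract, we probably put hundreds to thousands of copies of each locus into a reaction. Dropout becomes serious when usable copies fall to around ten or fewer. Pooling three reactions further evens out any allele's lucky head start.

Could it be miscopied? Phi29 proofreads, making roughly one error per hundred thousand to million bases. Even a first-round error, or a damaged base, belongs to just one founder among hundreds. It would need to reach perhaps a fifth of the reads to pass as a heterozygote, which should be rare.

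Our molecule may still amplify poorly if it comes from a GC-rich region. Because we filter on the adult sample, some retained sites will have few neonatal reads, and a heterozygote can then look homozygous. At ordinary exome depth, this should affect only a small tail of sites, although it will probably cause much of the disagreement.

We should therefore expect roughly 99% agreement, and often a little better, at single-nucleotide variant sites called in both samples. Most mismatches will be missed heterozygotes at low neonatal depth. The plan is sound, and we should report neonatal no-calls separately from discordant genotypes.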